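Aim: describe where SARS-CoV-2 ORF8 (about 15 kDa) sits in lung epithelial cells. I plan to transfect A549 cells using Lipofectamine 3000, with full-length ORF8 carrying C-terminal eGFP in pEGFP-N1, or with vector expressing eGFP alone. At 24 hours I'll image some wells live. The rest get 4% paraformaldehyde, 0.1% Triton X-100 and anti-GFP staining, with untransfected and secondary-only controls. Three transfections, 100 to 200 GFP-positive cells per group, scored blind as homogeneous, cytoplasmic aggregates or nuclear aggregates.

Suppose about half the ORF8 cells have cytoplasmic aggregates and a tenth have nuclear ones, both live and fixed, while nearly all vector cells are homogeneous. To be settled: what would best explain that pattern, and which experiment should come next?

Let's start with what a bright spot means: eGFP is concentrated there. Seeing spots live rules out fixation and antibody artefacts as their source, and homogeneous vector cells argue against Lipofectamine or GFP expression alone. If ORF8 contributed nothing, we would expect that same even glow.

Could the tag be responsible? It is about 27 kDa, dimerises weakly and can form stray disulfides in the ER, a compartment our vector control never enters. But to explain the pattern, it would have to cluster an otherwise dispersed protein in half the cells. eGFP is usually well behaved, and at the C terminus it leaves ORF8's N-terminal signal peptide free to work. ORF8 itself is cysteine-rich, forms disulfide-linked dimers and has further surfaces for self-association. We therefore have a stronger reason to suspect ORF8, although the tag could shift the percentages.

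Next we should ask where the spots really are. That signal peptide sends ORF8 into the ER, so cytoplasmic spots may well be enclosed by membranes, and brightness alone does not show insolubility. Apparent nuclear spots could lie above the nucleus or within folds of its envelope. This could account for a fair share of that tenth, but it would not remove the difference from vector.

Our best explanation is that ORF8 itself drives the clustering when strongly expressed, most likely through self-association and accumulation in the secretory pathway. Next we should repeat the transfection with untagged ORF8 and a validated antibody, or a small C-terminal FLAG tag, across a range of DNA doses. We would take confocal stacks with ER, Golgi and lamin markers, and include ER-targeted eGFP as a matched control. We expect the cytoplasmic clusters to persist without eGFP, and we would call a spot intranuclear only if it is clear of the envelope in three dimensions.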